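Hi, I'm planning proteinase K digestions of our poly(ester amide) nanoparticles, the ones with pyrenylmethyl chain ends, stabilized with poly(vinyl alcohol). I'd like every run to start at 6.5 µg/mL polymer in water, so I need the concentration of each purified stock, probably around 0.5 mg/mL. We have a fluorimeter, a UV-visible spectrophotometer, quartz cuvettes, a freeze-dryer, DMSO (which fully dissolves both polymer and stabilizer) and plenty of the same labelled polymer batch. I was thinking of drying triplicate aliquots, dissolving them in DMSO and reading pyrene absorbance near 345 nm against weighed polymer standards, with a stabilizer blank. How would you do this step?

The pyrene has to report polymer mass, so what could the other ingredients do to its signal? Water keeps the chains packed into particles, which scatter light and crowd the chromophores together. Drying and dissolving in DMSO removes both effects, and leaves samples and standards in the same solvent. DMSO absorbs strongly in the deep ultraviolet, but is transparent at 345 nm, as are the quartz cuvettes.

Poly(vinyl alcohol) survives purification in an unknown amount, which would inflate any concentration obtained by weighing the dried residue. It contributes very little absorbance at this wavelength, however, and your blank covers that. Could it trap polymer in the dried cake? Since DMSO fully dissolves both, there should be no shell left to hide the label.

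Freeze-drying may fuse the particles, but these aliquots will never be digested, so that costs nothing. Pyrene attached to a polymer will not sublime, and the aliquots have not met proteinase K, so there is no enzymatic cleavage to consider.

Does purification change the amount of label per milligram? With end labelling it could, if short chains were preferentially washed away. But water-insoluble chains should largely stay in the particles, and nothing you describe suggests a substantial soluble fraction. Using the same batch for standards also cancels any uncertainty about molar mass or labelling efficiency.

Is there enough signal? For illustration, one pyrene per 10,000 g/mol would make your stock about 50 µM in chromophore, giving an absorbance of roughly two in a 1 cm cell. You have room to dilute. The fluorimeter would add sensitivity you don't need, along with dependence on oxygen quenching and excimer formation.

I would do it as you propose. Dry the triplicate aliquots, dissolve them in a known volume of DMSO, and read them at the pyrene maximum against the weighed standards and stabilizer blank. Then calculate each stock's concentration and dilute to 6.5 µg/mL, which is about 77-fold for a stock at 0.5 mg/mL.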